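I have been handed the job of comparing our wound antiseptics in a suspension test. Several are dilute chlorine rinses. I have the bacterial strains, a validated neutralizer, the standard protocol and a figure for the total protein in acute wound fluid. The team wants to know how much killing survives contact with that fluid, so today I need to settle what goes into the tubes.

Matching that protein figure won't do, because chlorine responds more to composition. Low albumin alone would exaggerate killing, while albumin with erythrocytes could hide it. I need peptides, so I'll suspend the bacteria in broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L salt. One volume meets one volume of 3 g/L albumin for two minutes, then eight of product, leaving 2 g/L peptone and 0.3 g/L albumin. That should approximate equally diluted acute exudate. The evidence is slim, so I'll check against real fluid if available.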